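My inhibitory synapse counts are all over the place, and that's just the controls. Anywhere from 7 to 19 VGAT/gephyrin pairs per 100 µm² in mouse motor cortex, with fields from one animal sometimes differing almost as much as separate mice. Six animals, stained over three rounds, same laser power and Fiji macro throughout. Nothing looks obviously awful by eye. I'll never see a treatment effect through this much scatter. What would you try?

I'd check imaging depth first, since staining rounds can't explain scatter within a section. In order of likelihood:

1. Antibody penetration is uneven. Plot each channel's counts against depth in existing stacks. If they fall, analyze a fixed window, say 2 to 5 µm deep.
2. Fields sample different anatomy. Stay in one layer, mask somata and vessels, and normalize to neuropil area.
3. Thresholds are tracking background. If counts correlate with background, subtract it locally and threshold relative to noise.
4. Fixation or staining varies. Plot animal means by round, standardize postfixation, and balance treatments across rounds.

If scatter persists, try a one to two hour postfix and 48 to 72 hours in primaries. Average eight to ten fields across three sections per mouse, and calculate power from those means, which should be much tighter.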